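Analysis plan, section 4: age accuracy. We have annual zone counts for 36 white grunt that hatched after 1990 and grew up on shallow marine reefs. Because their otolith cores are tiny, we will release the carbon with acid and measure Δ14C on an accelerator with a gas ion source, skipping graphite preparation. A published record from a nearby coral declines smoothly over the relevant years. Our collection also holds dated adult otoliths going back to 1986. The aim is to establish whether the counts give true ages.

The natural first move is to overlay the cores on the coral record and accept the counts if they agree. However, a colony can decline smoothly while sitting above what local fish record, whichever instrument measures the cores. Agreement would then mean birth dates that are too late and ages that are too young. A low coral would do the opposite.

We will therefore measure the offset first.

1. Mill about 0.2 mm from the edges beside the sulcus of 25 to 30 archived otoliths, covering several sites and three decades. Run them through the same gas source.
2. Date each sample to the midpoint of its formation and regress Δ14C on date, with 95% prediction intervals.
3. Compare slope and level with the coral over shared years. Ages matching the coral err by about −(coral Δ14C − edge Δ14C)/|slope|.
4. Sum the squared core residuals from the edge line, using the counted ages and shifts of one, two and three years each way.

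A minimum at zero will support the counts, although a near tie will leave a one-year bias unresolved.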